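A molecule that is made but never reaches its workplace looks ineffective.

Guide RNAs direct the enzyme Cas13 to other RNAs. When expressed from the customary U6 promoter, they remain mostly nuclear, so good guides perform badly against cytoplasmic targets. A cassette that gets them exported improves matters.

The DNA-cutting enzyme MAD7 edits a yeast's genome poorly when given the nuclear import signal that suits Cas9. A particular native signal usually does much better, possibly by improving entry, though that is untested. Either tool could be discarded unfairly.

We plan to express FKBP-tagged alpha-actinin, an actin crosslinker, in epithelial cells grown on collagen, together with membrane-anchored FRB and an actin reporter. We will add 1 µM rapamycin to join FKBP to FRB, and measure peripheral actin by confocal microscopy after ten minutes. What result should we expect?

Here too, function is scored at a destination without evidence of arrival, so failed transport would pass for weak activity.

| Component | Needed in | Obstacle |
|---|---|---|
| Cas13 guide | Cytoplasm | Poor export |
| MAD7 | Nucleus | Possibly poor import |
| Alpha-actinin | Cell periphery | Possibly binding to actin |

We should suspect a small response that says little about the protein's capacity. The formin DAAM1 scarcely moves under rapamycin alone, probably because actin restrains it, although alpha-actinin might exchange fast enough to escape. A tethered protein would need releasing, whereas the other two cases call for redesigned constructs.

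To find out, include free FKBP in another colour. If it reaches the membrane and the fusion doesn't, start from the recipe for DAAM1. Depolymerize actin with 500 nM latrunculin A in the presence of 1 µM rapamycin for about 15–20 minutes, adjusting until actin foci appear and the fusion relocates. Wash into warm medium containing rapamycin alone and image straight away, comparing recovery with that of cells pulsed without rapamycin.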